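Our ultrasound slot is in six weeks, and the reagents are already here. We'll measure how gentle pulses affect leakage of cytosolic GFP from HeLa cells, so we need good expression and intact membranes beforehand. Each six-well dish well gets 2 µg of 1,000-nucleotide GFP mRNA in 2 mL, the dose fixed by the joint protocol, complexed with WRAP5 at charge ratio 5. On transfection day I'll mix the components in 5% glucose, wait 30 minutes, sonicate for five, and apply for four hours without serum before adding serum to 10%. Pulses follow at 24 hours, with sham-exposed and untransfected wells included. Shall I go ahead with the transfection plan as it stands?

Mixing in 5% glucose is a normal way to form these particles, and the solution is roughly isotonic. Brief bath sonication should be tolerable for complexed mRNA, and 24 hours is a sensible time to look for GFP. The less obvious issue is how much peptide your fixed dose brings with it.

At about 330 g/mol per nucleotide, 2 µg of mRNA carries 6 nmol of phosphate, so charge ratio 5 requires 30 nmol of positive charge. As I recall its sequence, WRAP5 has four arginines plus a free N terminus, which means about 6 nmol of peptide per well, or 3 µM. Only a fifth of that is needed to neutralise the RNA. Some excess will join the particles or stick to plastic, but up to about 2.4 µM could remain available to bind cells.

That surplus is a cationic, leucine- and tryptophan-rich amphipathic peptide, the kind that inserts into membranes and can permeabilise them at low micromolar concentrations. For four hours there will be no serum to absorb it. From memory, routine siRNA delivery with WRAP5 uses several-fold less peptide, so its reputation for gentleness may not carry over, though I don't know the damage threshold for your cells.

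Adding serum and waiting until the next day may let mildly injured cells reseal, but you could still lose the most heavily loaded cells or pulse survivors with altered membranes. Sham wells would reveal baseline leakage without telling you whether the peptide had sensitised cells to ultrasound, and untransfected wells have no GFP to leak.

I wouldn't commit to ratio 5 untested, because membrane damage is a credible risk and would confound your measurement. Use the six weeks for one pilot at the fixed mRNA dose, comparing ratios 2, 3 and 5 with untransfected cells. Measure LDH release at four hours, and GFP and dye exclusion at 24, then take the lowest ratio that gives adequate expression with membranes intact.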